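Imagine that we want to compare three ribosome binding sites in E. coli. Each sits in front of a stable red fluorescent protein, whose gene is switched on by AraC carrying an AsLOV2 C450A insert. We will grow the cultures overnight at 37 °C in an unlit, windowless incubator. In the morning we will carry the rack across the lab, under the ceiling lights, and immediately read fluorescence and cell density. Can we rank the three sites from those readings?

We can, and it is worth seeing why, because this regulator does respond to light. Give it 16 hours of continuous blue light at about 6 W/m² and it switches off, even though its photocycle cysteine is gone. If our cultures were going to spend the night under a lamp, we would first try that exposure on the hybrid and on insert-free AraC, with foil-wrapped duplicates of both.

But ask yourselves when our signal is made. The red protein accumulates over many hours inside a dark incubator, and it is stable. By the time we open the door, the molecules we will measure are already there. I would guess that the mutant barely responds to a minute of room light, but we don't need that guess to be right. Even if transcription stopped the moment we picked up the rack, the cells would be just as red at the reader.

So we carry the rack over as usual, subtract the blanks, divide fluorescence by cell density and rank the three sites.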